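In the budding yeast strain W303, about a quarter of cells with C-terminally tagged Mmm1 contain fluorescent spots, or foci, that lie away from mitochondria and lack detectable partner subunits. Mmm1 belongs to ERMES, a complex that tethers the endoplasmic reticulum to mitochondria, so calling every Mmm1 focus a contact between these organelles misidentifies some of them.

These stray foci occur with more than one tag, even at the native gene locus. Growth, average counts and overall colocalization with other subunits can all look normal, so none of these rules them out. The risk matters most when a conclusion rests on individual foci. The cause is unknown: the strays could be nonfunctional aggregates, signal stress or reflect an Mmm1 role outside ERMES.

When choosing a reporter, tag the subunit Mdm12 or Mdm34 at its C terminus at the native locus, and image it with a mitochondrial marker. Both give counts similar to Mmm1. Neither has an obvious growth cost, whereas HaloTag on Mmm1 slightly impairs respiratory growth. In log-phase, wild-type W303, tagged Mdm12 foci stay on mitochondria and colocalize with partner subunits. Treating them as ERMES sites is appropriate there, although a stray rate of zero isn't established for either reporter.

If you already use Mmm1, check it in each experimental condition.

1. Image about 100 live cells with your Mmm1 tag and a mitochondrial matrix marker, taking whole-cell stacks with 0.2–0.3 µm steps. Make sure that small mitochondria are clearly labelled, so that real contacts do not look stray.
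2. Look for foci away from mitochondria in individual slices, because projections can create false overlap. ERMES sits on the mitochondrial surface, so count adjacent foci as associated.
3. If there are essentially no strays, keep the reporter for that condition.
4. If strays occur, switch to Mdm12 or Mdm34 and check it the same way. If you need Mmm1, first try counting only foci on mitochondria, ideally confirmed by a second tagged subunit. This filter could discard dim real contacts, so report the fractions of foci excluded and cells affected.

Whether strays occur, and how often, isn't established for untagged, N-terminally tagged or overexpressed Mmm1, or across other strains, related yeasts, stresses and ERMES mutants. In those cases, check foci against mitochondria instead of assuming the same rate.

An analysis that already requires each Mmm1 focus to sit on a mitochondrion with a partner subunit needs no change. Neither does measuring organelle overlap in cells without tagged Mmm1. Otherwise, use Mdm12 or Mdm34 for new experiments, and check Mmm1 foci before calling them contacts.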